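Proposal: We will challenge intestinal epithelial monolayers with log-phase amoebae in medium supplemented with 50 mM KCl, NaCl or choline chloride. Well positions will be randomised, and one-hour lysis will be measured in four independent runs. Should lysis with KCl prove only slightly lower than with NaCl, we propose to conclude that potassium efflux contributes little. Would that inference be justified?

Review: Every group here receives a substantial intervention, so nothing shows how much killing normally occurs. Two groups can resemble each other because both treatments work. Fly researchers face this when the disabled form of a neuron-silencing protein dulls behaviour by itself, possibly through toxicity, making the deficit after real silencing seem modest.

Your control salts carry that risk, and in these cells it is a known one. At 50 mM, NaCl can remove nearly nine tenths of killing and choline more than half, though the explanation is open. Your supposed result is therefore what selective protection would also look like, and you could drop the efflux hypothesis wrongly.

Please add a no-addition reference and titrate all three salts, doubling from about 1.5 to 50 mM, with matched parasite-free wells. Base the conclusion on whether KCl halves killing at a reliably lower concentration than either control, and confirm this with potassium sulfate at equal potassium. If later experiments need one dose, choose it where the curves separate most, probably near 12 mM.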